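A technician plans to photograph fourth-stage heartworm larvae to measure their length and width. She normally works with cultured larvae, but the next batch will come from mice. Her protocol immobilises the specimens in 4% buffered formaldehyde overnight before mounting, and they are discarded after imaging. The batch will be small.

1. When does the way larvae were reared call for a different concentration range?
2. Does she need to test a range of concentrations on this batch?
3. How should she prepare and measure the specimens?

**Answer 1.** Heartworm larvae reared in mice are much harder to paralyse with moxidectin or levamisole than cultured larvae of the same age. For moxidectin, the difference is over a hundredfold. This matters whenever a procedure takes an anthelmintic dose from cultured larvae and expects the same response in host-reared ones. In that situation, one first compares a few larvae from each source for six days with vehicle and 1, 10, 100 and about 300 times the cultured IC50, as solubility permits. The host-reared response then sets the working range.

**Answer 2.** She does not. Her larvae are immobilised by formaldehyde, which kills and preserves tissue by cross-linking proteins. Its working concentration is a standard fixation strength and was never derived from an anthelmintic IC50. Nothing in her procedure depends on how readily a living larva responds to a paralysing drug. A six-day dose comparison would consume scarce specimens without informing the measurement. The question would arise if she changed to live imaging and used levamisole to hold the larvae still.

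**Answer 3.** She should follow her normal procedure.

First, she rinses the recovered larvae in buffered saline to remove host debris. Working in a fume hood, she transfers them to an ample volume of 4% buffered formaldehyde and leaves them overnight. She then washes them in buffer and mounts them with a spacer so that the coverslip does not flatten them.

Next, she calibrates the microscope with a stage micrometer and photographs each intact larva. She traces the midline for length and measures width at a consistent position. Cultured larvae are stunted, so the mouse-reared specimens may need a lower magnification or overlapping images. Any cultured larvae used for comparison should receive identical fixation and mounting.

She should fix the whole batch at the usual strength and go ahead with imaging.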